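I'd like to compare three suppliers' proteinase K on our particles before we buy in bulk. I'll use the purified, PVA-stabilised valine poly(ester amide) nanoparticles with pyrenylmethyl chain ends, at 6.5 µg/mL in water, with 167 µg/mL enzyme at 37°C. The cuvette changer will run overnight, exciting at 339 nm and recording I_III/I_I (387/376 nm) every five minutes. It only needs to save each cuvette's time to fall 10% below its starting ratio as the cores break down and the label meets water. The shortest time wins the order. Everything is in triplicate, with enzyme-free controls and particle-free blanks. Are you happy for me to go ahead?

The enzyme-free controls will show spontaneous hydrolysis and photobleaching, and the particle-free blanks will show fluorescence from the enzyme preparations. Protein absorbs little at 339 nm, so filtering of the excitation is unlikely to matter. Triplicates cover ordinary cuvette scatter.

Is 167 µg/mL the same treatment from each supplier? Differences in activity per milligram are part of what you are buying. However, preparations also carry different buffer salts and calcium, and in plain water these can set the pH and enzyme stability. That could affect the ranking, although it is a fair comparison of the products if water is how you will use them.

The greater concern is whether the label has just two homes, dry core and water. Chain ends may sit deep inside a particle or near its hydrated, PVA-coated surface. If the enzyme removes exposed labels first, and these emit less strongly once released, the remaining signal could look more hydrophobic. Cleaved pyrenyl fragments are also poorly soluble and may cluster or bind to PVA or to the enzyme, which outweighs the particles about 26-fold. The ratio could therefore stall or rise while digestion proceeds. Substitution also weakens pyrene's band-ratio response to polarity, so a 10% fall is not assured even on full release.

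Would the controls catch this? Neither contains both label and enzyme, so neither would. Saving only a crossing time could leave you with no result, or favour the preparation that binds fragments least, with no record to explain why.

Before the comparison, I would run one enzyme overnight with its controls, saving both intensities throughout and measuring particle loss in matched samples by light scattering. If the ratio falls steadily past 10% as the particles disappear, go ahead with your threshold. If it rises, stalls or disagrees with the scattering, rank the suppliers by soluble degradation products measured by HPLC instead.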